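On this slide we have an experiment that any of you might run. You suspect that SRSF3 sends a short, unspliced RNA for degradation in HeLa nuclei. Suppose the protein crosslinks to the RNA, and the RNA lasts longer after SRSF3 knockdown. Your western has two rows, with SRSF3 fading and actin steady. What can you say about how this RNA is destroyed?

You can say that SRSF3 promotes its turnover, but you must add that the route may be indirect. When HeLa cells lose SRSF3, they also lose some NEXT, the adaptor that brings RNAs to the nuclear exosome. Crosslinking cannot tell you which loss saved your RNA. So give that western four more rows: RBM7, ZCCHC8 and MTR4 for NEXT, and RRP40 for the exosome core. Load dilutions of your control too, because how far NEXT falls is still unsettled. If those bands weaken, put impaired decay machinery into your interpretation.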